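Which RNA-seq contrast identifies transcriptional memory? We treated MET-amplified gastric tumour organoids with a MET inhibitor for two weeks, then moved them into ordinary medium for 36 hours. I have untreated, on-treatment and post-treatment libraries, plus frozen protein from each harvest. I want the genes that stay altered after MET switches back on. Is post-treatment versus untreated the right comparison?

Best answer: It is, provided MET really did switch back on. A target can stay inhibited in ordinary medium, and genes responding to that inhibition would look just like memory.

Blot your frozen protein for phospho-MET and total MET, and use their ratio to calculate (post-treatment − on-treatment)/(untreated − on-treatment). Downstream ERK signatures will not do, since other receptors feed them. A value near one supports your contrast. If it is low, label the genes "altered 36 hours after withdrawal" and run a blot time course to find the earliest suitable harvest.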